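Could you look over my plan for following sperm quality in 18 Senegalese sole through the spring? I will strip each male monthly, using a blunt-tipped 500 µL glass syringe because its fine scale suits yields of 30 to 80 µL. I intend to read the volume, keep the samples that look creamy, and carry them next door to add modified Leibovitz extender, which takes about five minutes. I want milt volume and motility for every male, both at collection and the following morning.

Keep the glass syringe, but put the extender in it before you touch the fish. Sole milt almost always comes out with urine, even when it looks creamy. Urine appears to activate sperm early by shifting osmolality and pH, so your five undiluted minutes would cost both motility and storage life. Sorting by appearance would also waste usable sperm.

1. Load four times the lowest yield you expect, which is 120 µL of extender for 30 µL of milt. Bring the liquid right to the tip and note the reading.
2. Massage the testes gently and repeatedly, then press along the sperm ducts towards the pore.
3. Draw each drop straight into the extender as it emerges, urine included, and mix gently. Keep the first portion, which may be the most motile, although the evidence for that is weak.
4. Subtract the preload from the final reading to get milt volume. Check very small totals by pipette in a microtube.
5. Top up to four volumes of extender per volume of milt. A reading of 180 µL means 60 µL of milt, so add another 120 µL. If you overshoot, record the actual dilution factor, which is total volume divided by milt volume.
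6. Hold the tube over ice, then refrigerate it at 4°C.
7. Activate 1 µL in about 20 µL of seawater and read motility at 30 seconds, in triplicate. Reject samples for use only if they show little or no movement, and keep their scores in your records.
8. Retest the next morning. Expect a decline within six hours and many zeros in storage, so report both the proportion of samples still motile and the motility among those.

Collect this way from the first month onwards, so that a change in handling cannot pass for a seasonal trend.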